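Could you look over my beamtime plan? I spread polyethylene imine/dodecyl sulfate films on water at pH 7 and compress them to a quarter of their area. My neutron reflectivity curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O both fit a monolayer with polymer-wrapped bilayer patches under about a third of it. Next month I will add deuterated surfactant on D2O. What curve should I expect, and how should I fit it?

Simulate the monolayer alone first, removing the bilayer and its underlying polymer but keeping the monolayer's bound polymer. Then raise coverage past one third. Your two agreeing contrasts cannot predict this one, because isotopic composition may change assembly, and coverage like yours can become undetectable.

When fitting, share monolayer parameters and extended-layer thicknesses. Give each contrast its own bilayer and underlying polymer fractions, allowing zero, and retain that freedom only if it clearly beats full sharing. Report zero as "no extended structures resolved". The cause is unproven, so check each composition with repeat films and ellipsometry.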